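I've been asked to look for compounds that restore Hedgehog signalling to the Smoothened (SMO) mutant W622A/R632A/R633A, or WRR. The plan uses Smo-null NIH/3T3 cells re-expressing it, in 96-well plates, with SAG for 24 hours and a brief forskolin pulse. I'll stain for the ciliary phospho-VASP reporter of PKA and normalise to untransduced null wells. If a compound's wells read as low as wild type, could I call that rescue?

The screen assumes a starting value that nobody plans to measure. The mutant is called defective because of one assay, and I would be looking for its repair in another. Whenever a defect doesn't carry across assays, doing nothing looks like a cure. If WRR cells already read low, even inert compounds will look like hits against my null wells, and I'll be claiming rescue that never occurred.

That is a real possibility, because WRR can suppress this reporter while failing to induce Gli1. The explanation is unresolved, and labs disagree, so I need to see what our line does. A635S, built to convert the pseudosubstrate into a substrate, is the mutant with weakened suppression.

Before opening the library, I'll compare vehicle-treated null, wild-type, WRR and A635S cells, matching ciliary SMO among the expressing lines and measuring both the stain and Gli1 mRNA. If WRR is already low, I'll screen on Gli1 instead. Either way, rescue will mean that Gli1 rises above its level in vehicle-treated WRR cells.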